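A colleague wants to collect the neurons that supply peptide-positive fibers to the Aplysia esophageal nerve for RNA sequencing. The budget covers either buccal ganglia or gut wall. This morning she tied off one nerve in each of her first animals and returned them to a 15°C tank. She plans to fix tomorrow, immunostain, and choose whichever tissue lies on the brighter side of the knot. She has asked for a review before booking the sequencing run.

The detail that matters is the single day between surgery and fixation. Fast axonal transport suggests that peptide should collect at the knot overnight, but that buildup may never appear. Staining can look normal after one day and be unreliable after two. The useful signal is fading on the side cut off from the cell bodies, probably because those axons degenerate, and it takes about three days. She should keep her animals two days longer and follow this sequence.

1. With the anesthetized animal's body in cooled, aerated seawater, expose the caudal-ventral buccal mass through a 1-1.5 cm incision in or just above the foot.
2. Tie one esophageal nerve with 6-0 silk midway between the ganglion and the first branches, tightly enough to effectively sever it. Leave its partner untied.
3. Suture, seal with cyanoacrylate, and check that feeding resumes after a day.
4. **Wait until 72 hours after tying**, holding the animals at 14-16°C.
5. Remove the ganglion with both nerves attached. Fix overnight in 4% paraformaldehyde, 0.2% picric acid and 25% sucrose in 0.1 M phosphate buffer, then immunostain.
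6. Compare each segment along its length with the untied nerve. Looking only across the knot cannot separate loss from gain.

Fading on the ganglion side favors sequencing gut neurons, while fading on the gut side favors central ones. The connected segment need not brighten. Leftover fibers may be incompletely degenerated or have the opposite origin, and an unchanged nerve justifies neither choice.

Before booking, she should backfill toward the suspected source with biocytin and look for filled cells that also stain for the peptide. Small neurons fill poorly, so this takes several preparations. The timing rests on limited evidence for one peptide, so she should also fix some animals later if she can spare them.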